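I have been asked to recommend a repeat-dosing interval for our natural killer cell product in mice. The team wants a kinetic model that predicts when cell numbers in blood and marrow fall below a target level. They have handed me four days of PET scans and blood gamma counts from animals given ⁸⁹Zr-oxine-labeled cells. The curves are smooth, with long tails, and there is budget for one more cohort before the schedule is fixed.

First I need that cohort on deferoxamine, 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily through the final scan. Zirconium from dead cells lingers in blood and accumulates in bone, so fitting the existing tails could make me space doses too widely. A killed-cell control would only expose that. Chelation clears most released metal and seems to spare live cells' label. Since validation is sparse, I will keep some mice unchelated and check that the chelated blood curve's area matches donor-specific qPCR before fitting anything.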